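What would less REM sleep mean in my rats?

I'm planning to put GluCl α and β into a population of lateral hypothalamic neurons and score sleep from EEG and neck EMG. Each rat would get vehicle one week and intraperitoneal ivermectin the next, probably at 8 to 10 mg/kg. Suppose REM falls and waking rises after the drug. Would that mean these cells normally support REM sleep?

The standard reading treats drug minus vehicle as the effect of silencing, but that difference also contains anything ivermectin does on its own. In male DAT-Cre mice lacking a functional channel, 10 mg/kg i.p. raises wakefulness and cuts both REM and NREM sleep. That matches the pattern you describe, so it is a risk to check in your rats.

Prepare some animals with only the β virus and screen the dose in them, starting EEG/EMG a day before injection. Try 5 mg/kg first. In those mice it is enough to change sleep when midbrain dopamine neurons carry both subunits, without detectably disturbing controls over 48 hours, though rats may need a different dose.

Then give β-only and α+β rats vehicle followed by ivermectin, matching volume and circadian time, and record both groups for the entire period you will analyse. Subtract the controls' drug-minus-vehicle change from the α+β change, and test the group × treatment interaction. Credit the cells with supporting REM only if the α+β rats lose reliably more of it than the controls.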